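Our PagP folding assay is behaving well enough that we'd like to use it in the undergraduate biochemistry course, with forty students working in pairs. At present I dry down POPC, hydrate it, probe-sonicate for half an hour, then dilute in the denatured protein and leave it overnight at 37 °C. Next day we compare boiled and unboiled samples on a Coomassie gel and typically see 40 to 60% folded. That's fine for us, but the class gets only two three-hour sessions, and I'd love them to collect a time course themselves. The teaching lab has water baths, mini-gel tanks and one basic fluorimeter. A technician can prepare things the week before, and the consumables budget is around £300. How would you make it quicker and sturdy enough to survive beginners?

Swap POPC for DLPC (di-C12:0), whose thinner bilayer lets PagP fold much faster. Have the technician extrude 100 nm vesicles, refrigerate them and freeze single-use protein aliquots in 8 M urea. Start with 5 µM PagP, 4 mM lipid and your usual buffer at 30 °C. Pilot it with week-old vesicles, adjusting temperature or urea for a half-time near ten minutes.

In session one, pairs sample at 0, 2, 5, 10, 20, 40 and 60 minutes into pre-aliquoted SDS buffer, which stops folding, then boil one duplicate and freeze everything. In session two, they run gels, use a rapid stain and quantify phone photos.

Twenty 200 µl reactions need only about 10 mg lipid, so hand-cast gels should keep you within budget. Keep the fluorimeter for a demonstration, and prepare a spare time course for mishaps.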